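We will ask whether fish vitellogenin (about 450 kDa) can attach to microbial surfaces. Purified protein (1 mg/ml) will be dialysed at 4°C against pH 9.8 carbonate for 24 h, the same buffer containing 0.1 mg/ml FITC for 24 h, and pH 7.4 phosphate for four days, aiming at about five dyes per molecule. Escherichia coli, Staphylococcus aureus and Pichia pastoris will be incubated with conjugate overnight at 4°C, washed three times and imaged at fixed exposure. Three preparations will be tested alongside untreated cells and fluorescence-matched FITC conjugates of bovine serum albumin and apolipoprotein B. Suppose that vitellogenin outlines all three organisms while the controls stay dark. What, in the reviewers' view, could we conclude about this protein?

Let's put the amounts on the board. Vitellogenin at 1 mg/ml is about 2 µM, and FITC at 0.1 mg/ml is about 260 µM, so we have over a hundredfold excess, enough to allow for hydrolysis. We should measure the final loading by absorbance, but five dyes would occupy only about 2% of roughly 250 to 300 lysines.

Could the dye, or two days at pH 9.8, change how the protein binds? Losing activity would give us dark cells, so it cannot explain a positive. To mislead us, the treatment would have to create affinity for all three surfaces. Cold carbonate is ordinary labelling chemistry, and five fluoresceins add only about 2 kDa to 450 kDa. Labelled albumin stays dark, as does apolipoprotein B, a large, related lipid-binding protein that readily becomes sticky. Aggregates would also tend to give patches, whereas we see outlines. An artefact peculiar to vitellogenin is possible, but unlikely.

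What about leftover free dye? At about 0.4 kDa it crosses dialysis tubing in hours, against the four days we allow, so ordinary buffer changes will clear it. The control conjugates argue against carryover too, and untreated cells cover autofluorescence.

Does anything run out? A bacterium with a few square micrometres of surface holds roughly 30,000 molecules this size, so 100 million cells need only a few micrograms, and yeast perhaps ten to twenty times more. Our stock can readily supply that. Overnight incubation may saturate the sites, which suits a yes-or-no question, although brightness will not rank affinities.

Reviewers should therefore accept that vitellogenin attaches to the surfaces of the Gram-negative bacterium, Gram-positive bacterium and yeast tested, survives washing there, and does so in a way the control proteins do not. That is consistent with a broad microbial recognition role. Identifying its ligands, or showing opsonisation, killing or protection in the fish, would take separate experiments.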